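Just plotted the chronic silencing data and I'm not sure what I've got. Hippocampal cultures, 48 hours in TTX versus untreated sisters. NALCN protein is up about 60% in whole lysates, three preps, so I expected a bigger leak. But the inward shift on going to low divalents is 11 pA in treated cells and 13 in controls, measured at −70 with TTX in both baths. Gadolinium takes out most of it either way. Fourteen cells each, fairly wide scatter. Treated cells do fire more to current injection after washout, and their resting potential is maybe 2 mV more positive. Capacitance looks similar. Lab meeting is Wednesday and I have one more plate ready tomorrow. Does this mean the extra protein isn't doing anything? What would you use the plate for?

No, it means you haven't detected more net current at −70 mV. Low divalents can also recruit a gadolinium-sensitive outward current that masks NALCN near rest in neocortical cultures, and possibly in yours. If current scaled with protein, 13 pA would become about 21. Check the confidence interval on the difference, allowing for cells sharing a prep, but excluding an 8 pA gain only limits the net current.

The extra protein may also not be in working surface channels. Lysates include intracellular pools, and NALCN needs UNC79, UNC80 and FAM155A to function. Alternatively, the channels could be in distal processes that you clamp poorly, or low divalents could mask a difference in how strongly normal calcium inhibits them. The extra firing is expected after chronic TTX and can come from other sodium and potassium channels, while 2 mV is too little to lean on.

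I'd use the plate to check for that outward current, since more cells at −70 won't remove a bias. Patch interleaved cells in TTX, with 50 ms steps from −100 to −50 mV and no leak subtraction. Take low minus normal divalents, then subtract the same difference in 10 µM gadolinium. If the result is linear and extrapolates to zero near 0 mV, your comparison stands. If it reverses well below that, compare groups at −100, where contamination should be smallest. Multiplying by 0.7 estimates NALCN at −70, but assumes a pure, ohmic NALCN current and could err either way. One plate is only a pilot.

If cells last, measure the shift when NMDG replaces sodium in normal divalents, before gadolinium and with synaptic currents and Ih blocked. That tests resting sodium leak more directly, though attributing either current to NALCN will need knockdown.

Next prep, try surface biotinylation. Label with 0.5 to 1 mg/mL sulfo-NHS-SS-biotin for 20 to 30 minutes on ice, quench with glycine, and pull down from equal amounts of protein. Run input and surface fractions, with transferrin receptor as a surface control and GAPDH to catch leaky cells. Elute with DTT and gentle warming, since boiling can aggregate large membrane proteins. Higher total with unchanged surface NALCN would point to an intracellular pool. If both rise without more current, look at the partner subunits, regulation or location.

For Wednesday, plot individual cells colored by prep and say that silencing raises total NALCN and excitability, with no detectable increase in net low-divalent current at −70 mV.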